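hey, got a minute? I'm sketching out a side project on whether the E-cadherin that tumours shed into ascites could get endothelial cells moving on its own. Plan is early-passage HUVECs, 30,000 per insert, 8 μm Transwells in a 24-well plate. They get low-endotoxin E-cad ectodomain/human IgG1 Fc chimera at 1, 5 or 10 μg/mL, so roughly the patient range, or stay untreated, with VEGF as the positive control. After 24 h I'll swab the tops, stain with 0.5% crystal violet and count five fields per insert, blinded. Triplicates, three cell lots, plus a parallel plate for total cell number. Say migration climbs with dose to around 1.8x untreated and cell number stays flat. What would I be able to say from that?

I'd start with what gets counted, which is stained cells on the underside of the membrane. That number can rise through movement, division or better survival. Growth or survival would need to supply something like an 80% difference in 24 hours, and your flat parallel counts argue strongly against that. Better attachment could contribute, but HUVECs normally settle within the first few hours, so I doubt it explains much.

Next I wonder what I'd see if the E-cadherin portion did nothing. Untreated wells lack the Fc too, so could the tag be responsible? It would need a receptor that turns Fc binding into movement. Resting HUVECs have little or no classical activating Fcγ receptor, and their FcRn mainly handles IgG trafficking at acidic pH. Your top dose also carries only roughly 2 to 3 μg/mL of Fc, whereas endothelium normally sits in about 10 mg/mL of IgG. Unless the protein is badly aggregated, I'd expect a result close to untreated. An equimolar Fc-only arm is a cheap confirmation, but I wouldn't expect it to erase the effect.

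The tag does make the ectodomain dimeric, though, which may increase its potency relative to the shed fragment. That could shift the effective dose, so I'd treat the match to patient concentrations as approximate. It doesn't undermine the evidence that the ectodomain has activity.

So I think you could say that recombinant soluble E-cadherin ectodomain, supplied as an Fc chimera, increases HUVEC migration dose-dependently, to about 1.8-fold, without increasing cell number or needing other tumour-derived factors. That makes shed E-cadherin a plausible promigratory component of ascites. It wouldn't yet establish directional chemotaxis, angiogenesis or how much the native fragment contributes in patients. For that last question, I'd next deplete it from ascites and add it back.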